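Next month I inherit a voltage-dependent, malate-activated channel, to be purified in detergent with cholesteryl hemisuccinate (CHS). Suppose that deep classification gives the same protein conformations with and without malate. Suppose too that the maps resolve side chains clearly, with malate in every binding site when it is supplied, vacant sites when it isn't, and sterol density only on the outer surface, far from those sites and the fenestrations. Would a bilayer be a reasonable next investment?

The buffer makes me think of Arabidopsis ALMT9. In detergent, that channel takes CHS into its fenestrations, with succinate groups on the residues that bind malate at either end of the pore. It shows the same plugged classes with or without malate, and the right response there is a fresh purification without CHS. A stray malate density wouldn't rule that problem out, because ALMT9 still holds malate elsewhere in its pore.

What decides my case is the content of the sites themselves. These maps would be good enough to show succinate, yet each site holds malate when I add it and is empty when I don't. The sterol is nowhere near them or the lateral openings. The ligand would be reaching its sites, so I'd have no reason to spend a preparation on removing the additive.

Whatever keeps the conformation unchanged, the absent membrane and potential are reasonable things to test next. I'll keep the purification, reconstitute into vesicles, and compare the channel with and without malate under an imposed voltage.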